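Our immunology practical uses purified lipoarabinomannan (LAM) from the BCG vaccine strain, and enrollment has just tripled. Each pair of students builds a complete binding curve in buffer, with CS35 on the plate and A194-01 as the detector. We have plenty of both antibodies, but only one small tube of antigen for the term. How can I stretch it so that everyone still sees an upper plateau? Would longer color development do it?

Longer development darkens the wells without filling more binding sites. Try giving the antigen a mild base treatment before class. A sizable share of LAM's arabinan ends are esterified, notably with succinate, and your antibodies probably cannot bind those ends until the esters come off. Afterward, something like eight to ten times less LAM may saturate this sandwich. I would not promise that number for your BCG lot, so pilot it.

Add one volume of 0.5 N NaOH to a small portion and start with two hours at 37 °C. Stop with an equimolar amount of acid, then desalt. Take a second portion through everything with the acid and base mixed beforehand. Equalize the two by carbohydrate assay and run doubling dilutions side by side, going three or four wells further with the treated one. Untreated EC50 divided by treated EC50 estimates your saving, before desalting losses.

Keep the capture step even if class time is short. The treatment also cuts off the fatty acids that apparently hold LAM on bare polystyrene, so direct coating would make a good preparation look ruined. CS35 does not need them.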